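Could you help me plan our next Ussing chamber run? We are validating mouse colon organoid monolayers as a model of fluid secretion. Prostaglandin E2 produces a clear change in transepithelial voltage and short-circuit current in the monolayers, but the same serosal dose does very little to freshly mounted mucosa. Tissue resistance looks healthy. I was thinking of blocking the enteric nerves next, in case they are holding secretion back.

Test the tissue's own prostaglandin supply first. Cells beneath the epithelium make prostaglandins, particularly after dissection, and your monolayers lack those neighbors. The mucosa may already be responding almost fully, which a nerve blocker would not rule out.

1. Split adjacent pieces between indomethacin and vehicle, starting during dissection and matching the exposure times. A usual starting concentration is 10 µM. This suppresses synthesis while leaving prostaglandin receptors available.
2. Let the baselines settle. If native prostaglandins were driving secretion, the treated pieces should settle at a lower current.
3. Add exactly the dose you gave the monolayers. At fixed times, subtract each piece's predose reading, then compare treated and vehicle responses. This comparison matters most.
4. Try longer pretreatments until the response grows no further.

A restored response would suggest that your model and the tissue differ in background prostaglandin exposure. That is an inference, and I cannot tell how much your preparation releases, so consider assaying the bath. If the response stays small, check that synthesis really fell and that the dose reaches the epithelium. Then investigate nerves and culture-induced differences.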